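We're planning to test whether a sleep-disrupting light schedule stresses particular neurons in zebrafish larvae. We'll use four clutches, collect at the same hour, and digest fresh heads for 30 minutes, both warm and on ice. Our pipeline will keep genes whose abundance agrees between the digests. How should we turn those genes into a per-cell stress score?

Best answer: Your score depends on a filter that compares two handled samples, with no unhandled one. Living cells can react to both the harsh and the mild parts of a protocol. The delicate human line BeHAPe, for example, blisters when sheared by pipetting, but also when simply resuspended in fresh medium.

If your neurons react to both digests, those transcripts will pass the filter. Scores will run high, and you could blame lost sleep for preparation stress, or miss a real effect beneath it.

Chilling does leave heat shock transcription running in dissociating larvae, and adds a cold-specific response, so agreement is no evidence of native expression. Deleting a stock list of stress genes could erase your biology. Instead, digest with 10 mM 4-thiouridine and alkylate with iodoacetamide. Include unlabeled digests, plus intact larvae from both schedules labeled for 30 minutes to reveal transcription already under way. Compute scores with and without molecules carrying at least two T-to-C conversions, and distrust contributions from genes strongly labeled only during digestion.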